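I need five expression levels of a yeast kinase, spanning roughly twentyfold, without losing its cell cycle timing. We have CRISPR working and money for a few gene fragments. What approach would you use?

I'd keep the kinase at its own locus, under its own promoter, and tune translation by editing the 5′ UTR. That preserves the transcriptional timing and the protein's degradation signals. I'm assuming budding yeast, and that wild type can be your top level.

Aim for about 100, 50, 25, 10 and 5%. Weakening the start codon context, especially at position −3, usually gives a modest reduction, up to about twofold. For the lower levels, insert hairpins of increasing stability, starting with a range of roughly −10 to −30 kcal/mol and leaving the transcription start sites intact. GC-rich stems repress strongly in yeast and prediction is rough, so make eight to ten designs and keep five. Upstream ORFs are a good fallback, though they can trigger nonsense-mediated decay and change the mRNA's lifetime.

Most of these edits fit on oligos or overlap PCR donors with 40 to 50 nt homology arms, so save the fragments for awkward designs. Use one guide near the start codon, make sure every edit destroys its target, and sequence two independent clones each. If the kinase is essential, edit a diploid and dissect tetrads, since the lowest alleles may be dead or pick up suppressors.

Build the series in a strain with a functional tag on the kinase, and first check that you can detect a twentyfold dilution of its lysate. HiBiT helps if a western can't. Then release the finalists from alpha factor and sample every 10 minutes, following kinase abundance, budding and DNA content. Compare timing relative to budding, because kinase dosage may itself shift the cycle.

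If you need levels above wild type, integrate extra copies of the whole gene with its native promoter and terminator. Two copies at the top and a 10% allele at the bottom would also give you about twentyfold.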